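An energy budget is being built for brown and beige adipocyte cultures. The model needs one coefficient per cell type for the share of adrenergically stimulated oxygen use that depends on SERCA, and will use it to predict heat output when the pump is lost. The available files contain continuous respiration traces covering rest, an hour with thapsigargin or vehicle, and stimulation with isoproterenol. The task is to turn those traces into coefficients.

The coefficient should describe how much stimulated respiration disappears when the pump is blocked. Its formula follows from how the traces are built.

1. Let B be the untreated rate, D the rate after drug or vehicle, and P the stimulated peak. Assume comparable wells and a stable vehicle baseline.

2. In vehicle wells, the agonist adds a response R. Thus D = B and P = B + R.

3. Thapsigargin may raise resting respiration by s, giving D = B + s. Separately, it may lower the peak by L, giving P = B + R − L. The model needs L/R. Crucially, s can be positive while L is zero.

4. The obvious measurement is the step at agonist injection. In treated wells this is P − D = R − L − s, so apparent inhibition equals (L + s)/R. It is too large by s/R. A resting shift one quarter the size of the normal response would wrongly assign an extra quarter of that response to SERCA.

5. Wells given only thapsigargin also sit at B + s. Subtracting them yields the same biased expression, because it assumes that s is still added on top during stimulation.

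6. Measuring from the untreated rate gives P − B = R − L, which contains no s. Therefore, with group means:

L/R = 1 − (P − B)drug / (P − B)vehicle.

Calculate this separately for each cell type and report D − B beside it. Otherwise, unequal resting shifts could pass for different heat-producing mechanisms.

Before entering a positive coefficient, exclude toxicity. Before entering zero, check for a respiratory ceiling with FCCP, and remember that compensation or drug binding by albumin could mask a contribution. Test either outcome with SERCA2 knockdown and calcium chelation. Sparse evidence suggests a value near zero for cultured mouse UCP1-knockout brown adipocytes, but beige cells need their own measurement.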